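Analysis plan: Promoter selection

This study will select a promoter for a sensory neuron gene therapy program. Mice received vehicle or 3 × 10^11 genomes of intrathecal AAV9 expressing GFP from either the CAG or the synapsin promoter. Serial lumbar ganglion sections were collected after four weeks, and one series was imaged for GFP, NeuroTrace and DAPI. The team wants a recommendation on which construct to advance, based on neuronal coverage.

A ranking based only on NeuroTrace-selected cells could shortchange the stronger construct while overlooking its toxicity. Neurons with intense GFP can lack the counterstain, and neurons replaced by satellite cell nodules leave the count entirely.

A blinded analyst will therefore outline nucleated NeuroTrace-positive neurons with GFP off, then examine unsaturated GFP for further nucleated cells of neuronal morphology. Ambiguous profiles and clusters of small nuclei will be recorded separately. Vehicle tissue will supply a common positivity threshold.

Coverage per mouse will be 100 × (P + A)/(N + A), with N denoting first-pass neurons, P their positive subset and A second-pass positives. Because this estimator is unvalidated, we will repeat the ranking using 100 × P/N. At around three-quarters coverage, missing a tenth of positives costs only about two points, so omissions of that size would affect only close rankings.

Damage will carry more weight. Adjacent hematoxylin and eosin sections will be scored blind for mononuclear cells and nodules. A construct causing lesions will have its coverage reported among surviving neurons and will not advance on coverage alone. Quantifying loss will require stereology.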